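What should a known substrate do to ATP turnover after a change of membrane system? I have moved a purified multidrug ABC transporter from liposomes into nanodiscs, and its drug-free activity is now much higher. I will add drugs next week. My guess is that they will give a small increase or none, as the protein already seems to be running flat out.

**Best answer:** Allow for movement in either direction. In nanodiscs, ABCG2 runs faster still with estrone-3-sulfate, yet slows with bulkier topotecan, a transported drug that stimulates it in liposomes. Topotecan probably makes closure slower.

The change in rate equals the drug-bound fraction times (loaded rate − empty rate). Raising the empty rate can therefore turn that change negative.

Predict only from the same drug in the same membrane system. Few substrates support this picture, so run concentration series in both formats with drug-free controls, and test transport directly before calling any decrease pure inhibition.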